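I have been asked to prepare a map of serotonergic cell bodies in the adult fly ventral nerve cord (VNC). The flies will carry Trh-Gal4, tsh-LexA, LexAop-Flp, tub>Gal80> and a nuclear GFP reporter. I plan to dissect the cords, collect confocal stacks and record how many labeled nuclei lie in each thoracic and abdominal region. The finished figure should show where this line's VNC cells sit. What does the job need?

This genotype makes me pause, because it labels more than the cord. A few lateral subesophageal (SEL) and posterior lateral protocerebral (PLP) neurons in the brain express it too. That matters when someone activates the line in a living fly and asks which cells changed its behavior. The longer sips of starved flies, for example, have to be credited to the VNC, SEL and PLP cells together.

My measurement, though, is the position of nuclei in a dissected cord. A brain neuron's nucleus is in the brain, so it cannot enter my counts, wherever its axon runs. I will see the location of every cell that I score, and I am inferring nothing from behavior. Removing the brain expression would cost extra crosses and add nothing to this map.

What I need is ordinary careful anatomy. I will image several cords through their full depth at consistent settings, use a neuropil counterstain for landmarks, and avoid counting a nucleus twice in neighboring sections. I will use the stock as it is and title the figure "VNC cell bodies labeled by the Trh/tsh intersection."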